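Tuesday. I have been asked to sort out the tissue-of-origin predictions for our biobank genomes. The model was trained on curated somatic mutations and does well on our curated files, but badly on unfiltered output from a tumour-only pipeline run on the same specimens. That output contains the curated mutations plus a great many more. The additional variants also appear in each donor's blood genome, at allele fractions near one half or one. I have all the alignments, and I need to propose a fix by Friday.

Those allele fractions in blood tell me that the additional variants are inherited. They are real heterozygous and homozygous sites that the pipeline had no normal sample to exclude.

Had the surplus been technical miscalls, I would first look for one recurring error in a particular sequence context, since removing that alone can restore most of the lost accuracy. But my surplus is already accounted for, and germline variation spans many substitution classes. Deleting the tallest peak in the spectrum would leave most of it behind and cost me real somatic mutations.

So the job needs standard germline subtraction. I will call each tumour against its matched blood, apply the full quality filters, and check that the inherited sites have gone. Then I will score the same specimens with the model unchanged, averaging repeated runs if it subsamples, and compare accuracy with that from the curated files. Any remaining shortfall gets its own investigation, starting with caller differences. Friday's proposal will be paired calling with full filtering.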